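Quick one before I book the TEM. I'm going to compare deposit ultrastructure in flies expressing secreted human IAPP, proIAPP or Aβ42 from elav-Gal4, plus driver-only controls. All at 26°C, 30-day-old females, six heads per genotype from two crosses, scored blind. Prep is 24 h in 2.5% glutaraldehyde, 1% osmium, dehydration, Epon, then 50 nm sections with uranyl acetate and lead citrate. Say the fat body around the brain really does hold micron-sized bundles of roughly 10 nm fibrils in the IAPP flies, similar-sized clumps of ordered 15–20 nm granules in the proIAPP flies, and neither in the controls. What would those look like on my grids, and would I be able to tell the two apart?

Let's start with what this prep relies on. It was developed for small pieces of soft tissue, and it needs fixative to get in and the structures to survive solvents and bind heavy metals. Protein deposits qualify, since glutaraldehyde crosslinks them and uranyl and lead give contrast. A fly head differs mainly in its cuticle, which slows penetration, so we should remove the proboscis or otherwise open the capsule in fixative. Any lipid we lose from the fat body would mostly alter the droplets, leaving protein aggregates in place.

Next we have geometry. A 50 nm section holds several layers of either structure, so granules can overlap into rows, and fibrils cut end-on look like dots. To fool us, that would have to happen throughout the deposits, but micron-sized masses across six heads give us many orientations, and tilting can settle an awkward patch.

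We also have lookalikes, because fat body contains glycogen and ribosomes of broadly similar size to the granules. Glycogen usually forms irregular rosettes or fields, and ribosomes are scattered or line membranes. Neither normally makes large ordered clumps, and the driver-only heads show us that background.

So yes, we should be able to tell them apart. The IAPP flies should show bundles of thin, unbranched, moderately dense threads about 10 nm wide, with patches of fine dots where cut across. The proIAPP flies should show clumps of larger, rounded, regularly spaced 15–20 nm particles, and controls neither. We can find deposits at low magnification and resolve their texture at roughly 50,000×.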